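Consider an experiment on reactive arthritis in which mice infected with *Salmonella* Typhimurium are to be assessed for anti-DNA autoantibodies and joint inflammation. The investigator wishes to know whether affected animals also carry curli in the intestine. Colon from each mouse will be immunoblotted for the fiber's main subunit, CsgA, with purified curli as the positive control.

The positive control can mislead here. One formic acid treatment releases CsgA bands from purified curli but leaves infected colon's signal in the gel well, so reading only the monomer risks misclassifying mice. Put the washed, SDS-insoluble tissue pellet through three rounds of 90% formic acid (in a fume hood), freezing (−80°C, 1 hour) and lyophilization (24 hours). Load without boiling, blot the wells too, and process uncolonized colon in parallel. Because even an empty lane cannot exclude curli, enter bandless animals in the arthritis comparison as "CsgA not detected."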